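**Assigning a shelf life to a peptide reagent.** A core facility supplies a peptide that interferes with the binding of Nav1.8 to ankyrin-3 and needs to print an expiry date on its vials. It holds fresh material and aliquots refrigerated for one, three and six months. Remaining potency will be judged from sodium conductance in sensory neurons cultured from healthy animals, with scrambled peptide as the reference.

The customary assay compares aliquots on resting neurons, where fresh and degraded peptide both look inactive. Any expiry date derived from it is meaningless, because the effect requires sensitized or injured cells. Instead, pretreat for 24 hours, add 250 µM 8-Br-cAMP for 30 minutes at 37°C, and record immediately. Express each aliquot's reduction in conductance, measured against stimulated scramble, as a fraction of the fresh material's reduction. Supporting evidence is limited, so before estimating shelf life, verify that stimulation raises control conductance and that fresh peptide lowers it.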